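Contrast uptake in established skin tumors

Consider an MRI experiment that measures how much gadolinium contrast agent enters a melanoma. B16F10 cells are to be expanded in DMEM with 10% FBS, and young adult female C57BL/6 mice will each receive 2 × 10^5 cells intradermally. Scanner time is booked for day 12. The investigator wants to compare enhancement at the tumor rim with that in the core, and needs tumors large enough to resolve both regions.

It is customary to grow full dishes, check viability and accept a black pellet as natural for melanoma. That practice can cost tumor size. In one B16F10 stock at least, under these conditions, black-pelleting cells give smaller day 12 tumors than gray to white ones. Smaller tumors leave fewer voxels with which to separate rim from core.

Black pellets come from cultures at about 80–100% confluence, so the essential step is to harvest before they pass 80%, or roughly 6 × 10^6 cells per 10 cm dish. Make the first split after thawing at 50–60%. Seed 1.5 × 10^6 cells in 8 mL per dish, split about daily, and use the cells after 3–5 passages. Inspect the pellet before each injection, requiring both a gray to white color and viability of 95% or more.

Even pale cells typically yield diameters anywhere from 5 to 15 mm, so record size with each scan. If the pellet is black, whatever its viability, thaw another vial and move the scanner booking.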